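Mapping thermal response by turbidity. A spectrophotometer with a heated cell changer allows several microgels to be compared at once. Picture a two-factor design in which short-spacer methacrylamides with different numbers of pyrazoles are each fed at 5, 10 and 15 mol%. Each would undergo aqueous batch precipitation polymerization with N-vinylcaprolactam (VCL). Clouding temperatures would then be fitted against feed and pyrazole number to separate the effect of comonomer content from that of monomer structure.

Equal feeds do not give equal contents in this design. These methacrylamides accumulate in batch VCL particles beyond their feed share, and the surplus rises with both loading and pyrazole number, to roughly twofold. The fit would thus mistake a difference in content for an effect of structure. At 15 mol%, the worst products are VCL-free and lose their thermal response. Partly enriched ones keep responding, so a clouding curve cannot certify composition.

Begin with each monomer's top feed. Take m grams of dialyzed, dried product and obtain a proton NMR spectrum in deuterated chloroform containing a known amount of benzyl benzoate. Multiply the standard's moles by the ratio of per-proton integrals, comonomer over standard, to get n. With comonomer molar mass M and crosslinker neglected, VCL moles are v = (m − nM)/139.2.

If n/(n + v) exceeds the feed, analyze the remaining samples and fit against measured content, since even 5 mol% leaves some surplus. For a series whose contents must be fixed beforehand at 5–15 mol%, use the long-spacer methacrylate BPMA-L, which is incorporated in the proportion supplied.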